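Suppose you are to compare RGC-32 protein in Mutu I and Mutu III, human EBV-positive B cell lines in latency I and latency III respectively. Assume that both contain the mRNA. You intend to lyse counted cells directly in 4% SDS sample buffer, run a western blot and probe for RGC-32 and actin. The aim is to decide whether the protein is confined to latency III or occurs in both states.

**1. What wrong answer could this plan give, and would actin warn you?**

It could show a band in Mutu III and nothing in Mutu I, suggesting that only latency III cells contain the protein. Ordinary SDS sample buffer can miss RGC-32 in these lines. Including 300 mM NaCl uncovers a faint latency I band and intensifies the latency III band, probably because more protein dissolves. Actin would give no warning. Matching actin bands show that the lanes received similar amounts of lysate, which does not establish how well RGC-32 was recovered.

**2. How should you prepare and run the samples?**

Put the salt in from the first experiment.

- Make sample buffer containing 300 mM NaCl, 4% SDS, 50 mM Tris-HCl pH 6.8, 10% glycerol, 5% β-mercaptoethanol, 1 mM EDTA and 0.01% bromophenol blue.
- Count both cultures, wash equal numbers of cells in PBS and drain the pellets well.
- Lyse each pellet directly in the same volume of this buffer.
- Shear the DNA and heat the lysates, treating them alike.
- Run equal cell equivalents on one gel, transfer, and probe for RGC-32 and actin.
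- Take several exposures and compare bands only where they are unsaturated.
- Confirm that a newly visible band weakens after RGC-32 knockdown, because antibodies can also give faint bands with unrelated proteins.

Both lines must receive the same buffer. Salting only Mutu I would mix a difference in preparation into the biological comparison.

**3. If Mutu I gave a specific but very weak band despite plentiful mRNA, what would you conclude and do next?**

That is the expected pattern, since latency I cells show very little RGC-32 even with salt. Conclude that both lines contain the protein, with much less detected in Mutu I. To ask whether rapid degradation contributes to the gap, follow that band during proteasome inhibition, lysing treated and untreated cells in the same 300 mM NaCl buffer.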